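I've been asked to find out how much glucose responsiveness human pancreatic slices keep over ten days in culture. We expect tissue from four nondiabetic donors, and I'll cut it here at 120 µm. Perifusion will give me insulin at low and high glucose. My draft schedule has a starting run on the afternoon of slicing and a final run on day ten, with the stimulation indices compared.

That schedule would make my cultures look too well preserved. Newly cut human slices give a lower index than slices rested for a day, so I'd be dividing by a depressed starting value. Cutting stress might be responsible, or leaked insulin might raise basal release, but neither explanation is established. Since a ratio hides which term moved, I need absolute basal and stimulated insulin beside every index. I'll culture the slices for 24 hours, run the baseline then, and compare each donor's day-ten result with that donor's rested value.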